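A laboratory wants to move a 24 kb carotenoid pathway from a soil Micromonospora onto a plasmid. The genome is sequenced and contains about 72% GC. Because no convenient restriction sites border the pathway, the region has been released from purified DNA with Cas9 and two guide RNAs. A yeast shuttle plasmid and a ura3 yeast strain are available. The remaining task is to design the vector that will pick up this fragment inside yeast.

Place a homology arm of about 1 kb on each side of a complete ADH1 promoter–URA3 cassette, and open the vector between promoter and gene:

backbone – left arm – promoter – cut site – URA3 – right arm – backbone

A vector that recloses by end joining expresses URA3, which is lethal on 5-fluoroorotic acid (5-FOA). One that recombines at both arms exchanges the cassette for the pathway, and its host survives. The arms need not sit at the vector's tips, and the logic holds however the target was released.

The conventional design inserts two 50 bp hooks between promoter and gene, where only about 130 bp is tolerated. Such hooks are cheap and sometimes sufficient, but can yield nothing, probably because they recombine poorly. Long arms without counter-selection give mostly empty plasmid. Moving the arms outside the cassette addresses both problems.

1. Set boundaries that retain the entire upstream regions of the outermost genes, since a truncated activator promoter can silence a pathway.
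2. Amplify about 1 kb at each boundary, within the fragment defined by the Cas9 cuts. Preserve genomic order and orientation.
3. Join promoter and URA3 through a short linker, removing any stuffer by overlap PCR. Include a site, such as PmeI, absent from the arms and backbone.
4. Remove any existing cassette from the backbone, then insert the three pieces by overlap assembly.
5. Linearize, and transform spheroplasts with 0.1–0.2 µg vector and 2–4 µg cut genomic DNA. Select for the backbone's yeast marker on 1 mg/ml 5-FOA.
6. Test colonies by PCR at both ends and the middle of the pathway, and confirm recovered plasmids by digestion. If most are empty, check that the uncut vector confers 5-FOA sensitivity.

Experience with this layout is limited to very few targets, so let your own screen establish the yield.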